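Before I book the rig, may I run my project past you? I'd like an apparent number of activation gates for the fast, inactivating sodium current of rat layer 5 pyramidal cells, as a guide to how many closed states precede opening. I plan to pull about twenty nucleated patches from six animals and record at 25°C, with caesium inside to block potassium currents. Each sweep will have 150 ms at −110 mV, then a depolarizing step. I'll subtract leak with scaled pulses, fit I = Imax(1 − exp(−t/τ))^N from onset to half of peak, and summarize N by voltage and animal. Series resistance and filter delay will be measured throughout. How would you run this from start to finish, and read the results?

With N independent gates, current initially grows as t^N, so the exponent comes from the curvature at the foot. A nucleated patch clamps quickly enough to resolve that. Your equation omits inactivation, so could that distort N? If inactivation is roughly five to ten times slower than activation, it removes about 10–20% by half-peak. That smooth loss is mostly absorbed into τ and Imax, provided both float, leaving N little changed. I'd keep your fit.

Coat the pipettes, compensate capacitance, block calcium currents, filter at 20 kHz or more and sample at 100 kHz. Interleave steps from about −40 to +10 mV, average ten or so leak-subtracted sweeps each, and discard patches whose series resistance drifts. Fix time zero from your measured delay, fit, inspect residuals, and summarize by voltage within each animal.

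N near 1 means one rate-limiting step, while 2 or 3 suggests at least that many closed states traversed from −110 mV. Very fast steps go unseen, so read it as a lower bound. Go ahead and book.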